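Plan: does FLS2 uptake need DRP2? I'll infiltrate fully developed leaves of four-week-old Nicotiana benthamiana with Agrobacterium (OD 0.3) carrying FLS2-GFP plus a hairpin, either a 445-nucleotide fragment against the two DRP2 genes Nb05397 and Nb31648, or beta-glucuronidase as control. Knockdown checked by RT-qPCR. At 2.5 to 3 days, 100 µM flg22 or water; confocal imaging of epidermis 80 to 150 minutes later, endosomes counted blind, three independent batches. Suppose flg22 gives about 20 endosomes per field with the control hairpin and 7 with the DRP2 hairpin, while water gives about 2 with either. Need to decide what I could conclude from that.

An epidermal cell in this leaf has essentially finished dividing and expanding when Agrobacterium arrives. Over the first day or so it begins making FLS2-GFP and the hairpin. DRP2 transcripts then fall, and existing protein declines through turnover, so by imaging the cell has probably spent only a day or two partly depleted.

Since DRP2 is essential in development, the cell might be dying and unable to form endosomes for that reason. To explain the result, roughly 70% of the responding cells would have to be lost, since the flg22-induced count drops from 18 to 5 per field. That is unlikely. The developmental requirement largely concerns division and growth, which this cell no longer needs, and the depletion is brief and incomplete. Death on that scale would also be conspicuous as collapsed cells and lost GFP outlines. The unchanged water count is consistent with health, although two puncta per field is too few to prove it.

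The cell might instead have less receptor at its surface, giving fewer visible endosomes. That would require a substantial loss of membrane fluorescence, readily seen in the same images, and the hairpin does not target FLS2. Both groups also experience the same bacteria, hairpin processing and handling. When the saturating flg22 arrives, receptors bind it within minutes and move into endosomes over the next hour or so, making 80 to 150 minutes a suitable window for both.

With knockdown confirmed and membrane GFP comparable, the result supports the conclusion that efficient flg22-induced FLS2 internalization needs DRP2, with silencing reducing induced endosome numbers by about 70%. This applies to the two targeted genes together. The remaining uptake could reflect residual DRP2 or another route, so the experiment does not establish an absolute requirement.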